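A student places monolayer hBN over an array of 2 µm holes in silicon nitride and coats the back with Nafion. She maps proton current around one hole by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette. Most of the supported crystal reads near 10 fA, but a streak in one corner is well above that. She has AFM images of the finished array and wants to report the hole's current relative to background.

**1. Can she average all supported pixels to get the background?**

Not yet. A wrinkle leaves a cavity under the crystal. If that cavity reaches a hole, protons can cross the hBN and follow it to the Nafion, even over intact nitride. Averaging in that current inflates the background, while deleting it as leakage loses real transport.

**2. The streak never touches her hole. Does that make it a leak?**

No, because a hole outside the scan could feed it. She should overlay the current on AFM height and adhesion maps, look for a ridge a few nanometres high, and follow it across the array. A ridge reaching any Nafion-backed hole supports channel transport. If there is no connection, she should investigate leakage or damage.

**3. What should she report?**

She should give the hole's current against a blank from flat supported crystal, clear of wrinkles and rims, and list connected wrinkles separately. Trapped water probably carries their current, but this is inferred and observations are few, so she should show the overlay as her evidence.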